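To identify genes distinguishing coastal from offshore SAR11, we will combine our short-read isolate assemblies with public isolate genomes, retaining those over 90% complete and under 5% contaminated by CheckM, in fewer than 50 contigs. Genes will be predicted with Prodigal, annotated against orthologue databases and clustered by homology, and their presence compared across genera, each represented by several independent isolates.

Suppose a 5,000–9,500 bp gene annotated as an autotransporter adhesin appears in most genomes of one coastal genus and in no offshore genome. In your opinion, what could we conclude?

My first thought is that long adhesins are often repetitive, and short reads handle repeats badly. Could assembly have invented this one? Repeats usually cause collapse or fragmentation, so I might distrust its exact length. But producing a homologous open reading frame of 5,000 bases or more in several independent isolates by accident is very unlikely.

The absence needs more thought, because our assemblies and the public ones may differ in sequencing method, and errors needn't cancel if source tracks habitat. CheckM completeness also says little about a particular repetitive accessory gene. Still, these are isolate genomes of only about 1.3 million bases in fewer than 50 contigs, so little sequence should be missing. A broken adhesin would normally leave recognisable pieces, particularly its nonrepetitive translocator domain. It would have to escape detection in every offshore genome while assembling in most members of the coastal genus, which seems unlikely. A translated search of the offshore contigs would readily pick up any fragments that clustering missed.

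The groups also differ in ancestry. Several isolates of one genus may all have inherited a single acquisition, which limits how far I can generalise to coastal life.

I would conclude that this is a real gene, characteristic of that coastal genus, which distinguishes it from the offshore genomes sampled. It is a reasonable candidate for attachment to particles or other cells. Its function remains a prediction from annotation, and its distribution alone doesn't show that it is a coastal adaptation.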